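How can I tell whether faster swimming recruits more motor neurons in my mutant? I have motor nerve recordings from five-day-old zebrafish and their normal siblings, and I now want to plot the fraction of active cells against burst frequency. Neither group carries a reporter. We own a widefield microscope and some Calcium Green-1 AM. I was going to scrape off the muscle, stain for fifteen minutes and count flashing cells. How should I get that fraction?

Scraping and staining briefly could distort your denominator. Dye probably enters through motor axons, which scraping can cut, while an exposed cord may admit dye to interneurons and short soaks may leave cells dim.

Under anesthesia, peel only the midbody skin on both sides. Bathe the intact muscle in 50 µg/mL dye in Ringer's for a full hour in darkness, then wash. Divide active cells by labeled cells for each episode.

Most local motor neurons should load, with few sensory cells. Evidence is limited and uses Rhod-2 AM as a proxy, so check that dye against GFP-labeled motor neurons.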